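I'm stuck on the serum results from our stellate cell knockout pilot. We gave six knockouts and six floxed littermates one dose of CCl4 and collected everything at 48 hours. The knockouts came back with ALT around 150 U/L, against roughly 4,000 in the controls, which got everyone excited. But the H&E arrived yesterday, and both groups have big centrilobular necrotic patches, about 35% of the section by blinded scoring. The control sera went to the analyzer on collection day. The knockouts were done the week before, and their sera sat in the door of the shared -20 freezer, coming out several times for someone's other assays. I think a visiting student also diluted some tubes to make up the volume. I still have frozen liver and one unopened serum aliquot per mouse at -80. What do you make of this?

I think the low ALT is a sample handling artifact, and your knockouts were injured about as badly as the controls. Necrosis across 35% of the section at 48 hours should put ALT in the thousands. ALT loses activity at -20, particularly with repeated thawing, and any dilution would lower it further. Since only the knockout sera got that treatment, I'd trust the blinded histology.

The unopened -80 aliquots should settle it. Thaw all twelve once on ice, mix, and run ALT and AST together in one blinded batch. Ask the operator to run each neat and at 1:10 or 1:20, volume permitting, because very high activity can exhaust the substrate and read falsely low. Comparing the controls with their original values will show what storage at -80 has cost. If you're curious about the dilution, measure albumin or total protein in the old and unopened tubes, as both survive freezing far better than ALT.

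If the knockouts come back in the thousands, discard the original values and report no evident protection at 48 hours. If they still read near 150, check that those aliquots went straight to -80, then mix a knockout and a control serum equally. A result well below their average suggests assay interference. If the mix behaves, measure ALT activity in frozen liver, using tissue with comparable necrosis, to see whether the knockouts simply have less enzyme to release. An earlier ALT peak is also possible, and would need serial bleeds to show.

The groups were also done in different weeks, so genotype is confounded with dosing batch even for the histology. Next time, dose littermates together from one CCl4 preparation, bleed at 24 and 48 hours, and freeze single-use aliquots at -80 straight away. Similar initial injury would actually be useful, because it makes any later difference in repair easier to interpret, so I'd add a 96-hour harvest.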